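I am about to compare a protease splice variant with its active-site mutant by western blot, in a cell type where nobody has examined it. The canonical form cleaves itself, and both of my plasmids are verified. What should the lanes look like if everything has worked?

Prepare for two valid outcomes: a largely intact mutant, or similar full-length bands and fragments in both lanes. The mutation eliminates only the enzyme's own cutting. Other proteases can still attack it, and your variant may autolyze slowly. Lanes can match even when only the wild type harms cells, as appears true of calpain-3 hMp84 in melanoma.

Harvest both alongside empty vector, directly into denaturing buffer, and compare fragment signal divided by fragment plus intact signal. An unchanged value suggests other proteases. Confirm inactivity separately with a substrate.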